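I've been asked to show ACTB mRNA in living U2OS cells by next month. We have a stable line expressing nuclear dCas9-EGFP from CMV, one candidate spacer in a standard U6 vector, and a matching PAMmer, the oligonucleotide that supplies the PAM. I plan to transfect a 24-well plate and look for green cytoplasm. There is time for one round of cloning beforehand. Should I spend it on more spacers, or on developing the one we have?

I'll keep this spacer and clone three or six tandem copies of its U6 cassette onto one mCherry-marked plasmid. In this kind of line, one cassette plus PAMmer can leave even ACTB without obvious cytoplasmic labeling, because guide dose can limit how much dCas9 relocates. Too little loaded protein is the likely reason, though that isn't settled. A panel of single-cassette spacers could therefore look blank even if several were usable.

The repetitive cloning is the price. I also need the one-cassette version and a non-targeting plasmid matched to each copy number. Every well gets PAMmer and 500 ng total plasmid. At 24 hours I'll measure the cytoplasm-to-nucleus ratio and absolute cytoplasmic intensity in mCherry-positive cells.

If the matched control rises as much, the shift is nonspecific. If nothing rises, I'll check delivery, PAMmer, spacer and dCas9 level. Any labeling above control needs confirmation by smFISH. Should one cassette pass those tests with adequate signal, I'll keep it. Otherwise, more copies come before new spacers.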